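Microbiologists reasonably assume that an inducible gene stays quiet until they add inducer. But a tetracycline-controlled switch that works in E. coli can be nearly fully active unprompted in Pseudomonas putida, possibly because repressor is scarce. Induced and uninduced cultures then look alike.

Speech laboratories can be similarly misled by software set to strip natural variation from the vowels that speakers hear. Much remains, probably owing to processing errors, so unchanged behavior cannot show that speakers manage without it.

In both fields, two conditions may agree because the intended contrast was never fully delivered.

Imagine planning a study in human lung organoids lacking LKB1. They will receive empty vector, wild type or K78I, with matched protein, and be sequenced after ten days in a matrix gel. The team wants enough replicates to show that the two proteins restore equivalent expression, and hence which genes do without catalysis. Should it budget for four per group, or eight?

Before counting replicates, ask whether the disabled condition is really a zero, since repetition only measures a leftover effect more precisely. K78I occupies the position of the uninduced switch or the software setting. If it still works a little, eight replicates could lend confidence to a false claim of kinase independence.

K78I reportedly retains roughly 10% activity. In mouse colorectal tumors it fails to slow growth yet restores nearly normal transcription, probably because that requires little activity. Organoids may behave similarly, which needs checking. Spend first on a group carrying inactive D194A at matched levels. It should equal empty vector in a phospho-AMPK assay able to detect under 10% of the wild-type signal. Then use pilot variability to size the comparison between D194A and wild type, which is the one that tests independence.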